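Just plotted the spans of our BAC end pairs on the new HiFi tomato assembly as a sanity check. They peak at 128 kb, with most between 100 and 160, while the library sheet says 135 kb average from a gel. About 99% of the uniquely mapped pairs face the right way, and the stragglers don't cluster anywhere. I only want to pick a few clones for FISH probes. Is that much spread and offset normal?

Yes, both are normal. A range of 100 to 160 kb is typical of a size-selected BAC library, and a 5% offset is within gel sizing error. With 99% correctly oriented and no clustering of the rest, go ahead and pick your clones.

- Choose ones whose ends both map uniquely, face inward and span about 100 to 160 kb.
- Check the whole insert for repeats and duplications. Favour the gene-rich arms, since tomato's pericentromeric clones tend to light up many chromosomes.
- Take two or three per locus, streak to single colonies and confirm each by PCR or end sequencing, as well mix-ups happen.

Have some tomato Cot-100 DNA ready for blocking if a probe gives background.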